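A metabolite that reproduces a drug's effect can become scarcer inside treated cells, possibly because they export it. Anyone shortlisting only increases discards it. The medium is the other place to look, although dilution there means inspecting the raw data.

Similarly, a yeast mutant that is steadily digesting its own contents can show no excess of the enzyme used to report this, probably because division keeps diluting it. In both cases, the amount present depends on removal as well as supply.

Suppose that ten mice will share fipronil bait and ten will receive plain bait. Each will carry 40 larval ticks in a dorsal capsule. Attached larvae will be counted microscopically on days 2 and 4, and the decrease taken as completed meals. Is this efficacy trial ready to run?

It too reads traffic from the contents of one compartment, where gains and losses can cancel. The capsule corresponds to the cell, and detachment to export or dilution. Here, however, removal also stalls: poisoned larvae remain attached, while late or newly visible ones conceal departures. Many feeders are never seen at all. Partial protection can thus score 100%.

The plan needs a new endpoint, because subtraction overstates efficacy. Cage each mouse over its own water moat, and search twice daily from infestation through day 4, or longer if feeding continues. Calculate 100 × (C − T) / C from mean replete larvae per control and treated mouse. Recalculate with molted nymphs about eight weeks later, and report how many mice yielded survivors.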